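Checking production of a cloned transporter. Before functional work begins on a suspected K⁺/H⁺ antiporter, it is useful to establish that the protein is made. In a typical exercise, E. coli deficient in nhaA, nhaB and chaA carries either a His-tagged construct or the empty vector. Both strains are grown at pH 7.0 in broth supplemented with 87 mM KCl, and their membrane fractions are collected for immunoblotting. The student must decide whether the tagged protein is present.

The customary broth is appropriate. Its potassium becomes a problem when alkaline growth serves as evidence of antiport, since it allows even the vector control to grow at pH 8.0. For that purpose, KCl is omitted. These neutral cultures only provide material for a blot, and both are meant to grow. Keep the medium, load equal amounts of membrane protein and probe for the tag. A band near the expected size, absent from the vector lane, indicates that the protein is present. Transport activity requires a separate assay.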